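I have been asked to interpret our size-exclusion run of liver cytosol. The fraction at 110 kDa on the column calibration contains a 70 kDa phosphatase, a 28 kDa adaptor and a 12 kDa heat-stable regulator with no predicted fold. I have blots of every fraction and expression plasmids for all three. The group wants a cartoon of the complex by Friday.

First I must run each purified protein alone at several concentrations, then verified pairs and the trio, on this column. Adding masses could fool me, just as on a native gel. A disordered regulator can make its complex elute much earlier, while its own oligomers land in my fraction. If the trio elutes earlier and phosphatase–adaptor matches, I will provisionally draw that pair, with the regulator apart. Membrane proteins would also need matched detergent and lipid. Labs report mixed results on such shifts, so my own traces must show whether they happen here.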